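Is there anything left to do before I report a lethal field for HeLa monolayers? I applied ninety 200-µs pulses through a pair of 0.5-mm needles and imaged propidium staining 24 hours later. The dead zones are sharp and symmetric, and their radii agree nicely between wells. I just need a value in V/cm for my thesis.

Most people would read a simulated field at that border, but both can mislead. Pulses of about 100 µs or longer can blanket a thin cathode with bubbles, unpredictably altering the field at both needles. By 24 hours, detachment and regrowth can also shrink the lesion, inflating the threshold.

Redo it with a 1.2-mm cathode, stain at 2–4 hours, and measure the radius at the thin anode. Multiply your voltage by the new geometry's simulated field per volt there. Labs report mixed results, so watch for gas and compare staining times yourself.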